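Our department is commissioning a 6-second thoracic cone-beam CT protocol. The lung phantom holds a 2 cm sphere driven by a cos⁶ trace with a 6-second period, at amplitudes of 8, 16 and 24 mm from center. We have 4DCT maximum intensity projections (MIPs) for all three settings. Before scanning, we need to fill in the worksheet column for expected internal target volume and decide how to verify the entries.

The entries follow from where the sphere goes and how long it stays there.

First, derive the space covered. The sphere contributes V = πd³/6 = 4.2 cc, and movement adds its cross-section times its travel, πd²A/2. The totals are 9.2, 14.2 and 19.3 cc. The MIPs should come close.

Second, consider timing. Displacement from exhale is z = 2A cos⁶(πt/T), where T is the period. The sphere therefore spends nearly half the cycle within the first tenth of its path. Since gantry angle advances with time, that region is well sampled, whereas distant positions get only a narrow range of views. Over short travel, the sphere's positions overlap heavily and the envelope survives. Over long travel, nearly everything beyond exhale smears away.

Third, assign the entries, remembering that this change is sudden.

| Amplitude | Expected fast-scan contour |
|---|---|
| 8 mm | About 9 cc, matching the MIP |
| 16 mm | About 1.2V, or 5 cc |
| 24 mm | Still about 5 cc |

Merely subtracting an inhale tail could overpredict the last two nearly twofold. Label them as collapsed, never as true envelopes. Any added setting between 10 and 15 mm needs direct measurement.

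Fourth, fix the conditions. Metal artifact reduction can cause collapse at just 10 mm, and switching reconstruction algorithms offers no rescue. Substituting a sine wave would hide much of the problem, preserving roughly four fifths at 15 mm. If you lengthen the period beyond 6 seconds, take repeats.

Fifth, contour at −600 HU and edit out artifacts under an unchanging lung window.

Finally, match on the phantom's stationary body and calculate Dice against each MIP. Anticipate roughly 0.8 at the smallest setting and 0.3–0.5 at the others. Verify with 60-second scans, although full recovery is uncertain beyond 20 mm. The boundary is known for only one scanner model, so confirm it on yours.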